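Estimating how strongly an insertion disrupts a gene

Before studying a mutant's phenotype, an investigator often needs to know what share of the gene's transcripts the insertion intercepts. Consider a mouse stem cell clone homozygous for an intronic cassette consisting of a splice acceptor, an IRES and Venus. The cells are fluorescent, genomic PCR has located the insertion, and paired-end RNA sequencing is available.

The estimate requires counting every route from the host exon into the reporter. Counting only the designed junction can make a strong allele seem weak, because splicing may skip to a cryptic acceptor beside Venus without abolishing fluorescence.

Discover the junctions before counting them. Scan reads and their reverse complements for an opening segment of Venus absent from the genome and other markers, and require a Venus mate. Extend each match upstream to where cassette identity ends, then map the host portion alone. Accept boundaries that join a host donor to the base following a cassette AG.

Next, add these junctions to the reference and recount all reads under identical overhang rules. If T reads join the upstream exon to any cassette acceptor and W join it to downstream host exons, the intercepted share is roughly T/(T + W). Differences in transcript stability also affect this figure.

Bypass has been documented only narrowly, so let the clone's junctions establish whether it occurs. Where the IRES is lost, Venus translation may depend on the host reading frame.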